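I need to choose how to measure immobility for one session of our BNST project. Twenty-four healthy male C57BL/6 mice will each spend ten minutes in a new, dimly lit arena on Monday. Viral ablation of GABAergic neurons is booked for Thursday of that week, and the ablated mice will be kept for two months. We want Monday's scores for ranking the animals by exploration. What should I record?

Stillness in a project that destroys inhibitory cells makes me pause. When a circuit goes without inhibition for long enough, it can start to seize, and seizures and their aftermath can pass for freezing. Chronic BNST ablation can make mice epileptic in one to two months, probably through disinhibition, and unfamiliar places appear to set off attacks. Interpreting immobility in such mice takes video-EEG during the test.

All of that requires the neurons to be gone, however, and on Monday these mice won't even have been injected. Thursday's surgery can't affect scores already collected.

Ordinary overhead video will do. I'll keep lighting and handling constant, clean the arena between mice, and fix one speed threshold and minimum bout length for immobility. Then I'll rank the animals from the tracking output as usual.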